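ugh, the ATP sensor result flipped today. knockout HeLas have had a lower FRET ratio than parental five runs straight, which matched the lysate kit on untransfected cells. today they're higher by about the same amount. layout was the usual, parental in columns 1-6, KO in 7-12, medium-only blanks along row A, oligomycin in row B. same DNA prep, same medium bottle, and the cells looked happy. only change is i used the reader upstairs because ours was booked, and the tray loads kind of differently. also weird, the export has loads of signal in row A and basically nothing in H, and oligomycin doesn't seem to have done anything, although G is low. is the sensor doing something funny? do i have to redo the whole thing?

Your plate was almost certainly read rotated by 180 degrees, so the sensor is fine and you shouldn't need to redo it. Rotation puts your row A blanks in H, your oligomycin wells from B in G, and the KO in columns 1-6. That explains the empty H, the low G and the same-sized difference in the opposite direction.

Keep the original export and remap a copy, reversing both rows and columns so that exported A1 becomes H12 and exported H12 becomes A1. Do this on the raw donor and FRET channels, then redo the blank subtraction and ratios, because any automatic correction will have used wells containing cells as blanks. You should find blanks back in A, low oligomycin ratios in B and KO below parental, as in your other five runs.

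To confirm, look at the A1 mark on the upstairs tray and compare it with how you loaded the plate. If you can't remember, load a spare plate the way that feels natural with fluorescent dye in A1 only, and see whether it appears at H12.

Note the correction in your notebook, citing the blank and oligomycin positions, since those establish orientation independently of the result. When pooling runs, express KO relative to parental on each plate, because absolute ratios differ between readers.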